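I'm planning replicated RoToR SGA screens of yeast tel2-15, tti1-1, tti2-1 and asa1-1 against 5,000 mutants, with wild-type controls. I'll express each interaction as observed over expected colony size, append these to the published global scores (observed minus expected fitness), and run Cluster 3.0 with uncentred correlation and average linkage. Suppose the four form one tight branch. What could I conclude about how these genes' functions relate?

Let's write down what a gene pair with no interaction scores in each dataset. In the published data, observed minus expected gives zero. In our screens, observed over expected gives one. Most pairs barely interact, so each published profile is mostly values near zero, while each of ours is about 5,000 values near one.

Now we apply uncentred correlation, which is the cosine of the angle between two profiles, with no subtraction of their means. Our four all point almost along the same all-ones direction. As a rough illustration, if the ratios scatter around one with a standard deviation of 0.2, two entirely unrelated profiles correlate at about 1/(1 + 0.04), or 0.96. Their correlations with published profiles will be near zero. Average linkage will then join our four into a tight, separate branch whatever the genes do.

We should also consider a shared laboratory signature, from the RoToR platform, media, temperature or plate layout. Wild-type controls remove some of this, and what remains is probably much smaller than the offset. Once the offset is fixed, though, it could rival real profile correlations, which are often modest.

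So we could conclude nothing about functional relationships from this branch. The genes may well work together, as the association of Tel2, Tti1 and Tti2 in the TTT complex suggests, but this analysis would group four unrelated mutants too. We should rescore our data as observed minus expected normalised fitness, restrict both datasets to shared array mutants, and recluster with centred Pearson correlation. Simply subtracting one removes the offset but does not fully match the scales. We should also screen a few unrelated queries that have published profiles. If those match their published counterparts while our four still group together through specific shared interactions, we have evidence for a common function.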